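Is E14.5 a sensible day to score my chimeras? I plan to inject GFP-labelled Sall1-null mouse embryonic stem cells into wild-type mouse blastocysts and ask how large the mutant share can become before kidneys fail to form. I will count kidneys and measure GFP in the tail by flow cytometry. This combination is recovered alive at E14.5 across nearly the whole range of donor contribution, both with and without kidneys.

Scoring on one fixed day is standard, and its weakness is that you miss any class of embryo that has already died. That matters when rat cells are used to rescue Osr1-null mice. Kidneys form there only above roughly 30–40% tail chimerism, while chimeras with a large rat share survive no later than E14.5. A late harvest can then contain only weak chimeras and suggest that rescue never happens.

Your last sentence settles the matter for your experiment. These mouse–mouse chimeras are present on the chosen day at low, middle and high contribution, and both kidney outcomes are represented. You can therefore see the relationship you want to measure, and an earlier harvest or a culture step is unnecessary.

Record viability and zero, one or two kidneys for each embryo, measure its tail GFP fraction, and plot the count against that fraction, with GFP-negative littermates as the baseline. Read the transition from your own plot, without borrowing the rat figure. Go ahead and collect at E14.5.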